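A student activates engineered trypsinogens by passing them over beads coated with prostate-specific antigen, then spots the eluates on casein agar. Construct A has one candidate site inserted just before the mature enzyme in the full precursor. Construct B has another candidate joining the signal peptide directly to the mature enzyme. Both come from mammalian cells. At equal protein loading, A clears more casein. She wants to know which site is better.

Declaring A's site superior would confuse the site with its scaffold.

1. What else could explain B's weakness? B lacks the acidic enterokinase propeptide, whose absence can reduce expression and lower activated activity about fourfold, whatever the readout.

2. How should she rebuild B? She should place the entire propeptide upstream of its site, preserving cleavage at the mature N-terminus, and repeat the comparison in enterokinase-free conditions.

3. How can she check this explanation? Evidence across sites is lacking, so she should measure B's yield and activity per milligram with and without the propeptide.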